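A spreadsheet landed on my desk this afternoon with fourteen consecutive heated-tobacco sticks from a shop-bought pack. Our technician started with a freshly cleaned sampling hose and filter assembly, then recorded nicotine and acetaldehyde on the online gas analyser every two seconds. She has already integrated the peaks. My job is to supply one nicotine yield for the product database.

Habit tells me to drop the opening sticks and average the plateau, but that could understate the yield. Condensate gathering in the hose and filter can increasingly hold nicotine back, even where cigarettes read steadily. I'll instead compare nicotine and acetaldehyde peak times, stick by stick. I'll average from the first stick while they still coincide, stopping before nicotine arrives later or its yield drops. If that leaves too few, I'll ask for more short runs, each with a clean hose and fresh filter, and check that the original signal returns.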